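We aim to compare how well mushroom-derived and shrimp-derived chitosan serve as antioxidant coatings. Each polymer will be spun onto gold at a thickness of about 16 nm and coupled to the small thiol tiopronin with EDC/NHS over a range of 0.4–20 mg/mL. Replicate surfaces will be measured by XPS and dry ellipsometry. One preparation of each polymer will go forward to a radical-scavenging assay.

**Primary criterion.** Coating retention will be judged separately for each polymer before sulfur is compared. Tiopronin can bind gold and may dislodge adsorbed chitosan, so the less adherent polymer could falsely appear to graft better. This risk is extrapolated from sparse evidence, and the following measurements will test it.

**Controls.** Each polymer will have surfaces treated with buffer alone, EDC/NHS alone and tiopronin alone. We will confirm a final pH near 6.5 to avoid acid dissolution.

**Exclusions.** A preparation fails if it is thinner than its own buffer control. Gold will remain in the XPS composition, because its increase alongside thinning signals detachment. These changes emerge before sulfur bound to gold can be detected, so they need no confirmation from S 2p. Any thiolate near 162 eV is an additional ground for failure. Failed preparations receive no loading estimate.

**Selection.** Loading will be indexed as sulfur atomic percent × the S 2p area fraction near 164 eV. Each polymer's lowest passing concentration on the plateau will advance, provided its film and thiol persist in the assay medium.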